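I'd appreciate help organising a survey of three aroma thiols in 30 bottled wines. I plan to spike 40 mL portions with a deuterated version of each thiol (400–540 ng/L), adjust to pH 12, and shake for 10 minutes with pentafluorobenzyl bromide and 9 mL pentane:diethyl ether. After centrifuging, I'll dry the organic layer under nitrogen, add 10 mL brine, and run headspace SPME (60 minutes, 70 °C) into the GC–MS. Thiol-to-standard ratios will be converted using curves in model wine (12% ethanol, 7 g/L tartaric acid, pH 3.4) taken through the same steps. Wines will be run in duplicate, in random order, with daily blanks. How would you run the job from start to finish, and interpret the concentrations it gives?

At pH 12, thiols become thiolates, which react with pentafluorobenzyl bromide to give stable, extractable derivatives. Each deuterated standard reacts, extracts and reaches the detector almost exactly as its natural counterpart does. Real wine may give lower yields than model wine, but to bias the result it would have to treat the two forms differently. With a matched standard added first for every thiol, those losses cancel, so your calibration is appropriate.

Begin with a blank and six or so calibration levels spanning the expected concentrations. Open each bottle just before use, spike and mix both portions, then raise the pH and derivatize promptly with consistent timing. Stop the nitrogen as soon as the solvent is gone. Run your randomized duplicates with daily blanks and a mid-range standard, confirming peaks by retention time and ion signals.

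Report duplicate means as ng/L of free thiol in the bottled wine, flagging values below the quantification limit. Compare wines directly, and divide each concentration by its odour threshold: values well above one suggest a contribution to aroma.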